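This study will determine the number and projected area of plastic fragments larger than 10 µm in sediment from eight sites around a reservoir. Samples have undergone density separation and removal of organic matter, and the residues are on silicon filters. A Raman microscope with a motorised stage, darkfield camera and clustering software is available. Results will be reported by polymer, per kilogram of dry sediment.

Most analysts would begin with a rapid map and total the pixels clustered as polymer. We will avoid this because poor spectra, chiefly at particle margins, escape assignment, potentially leaving about half the particles and a third of the area.

Counts and sizes will instead come from darkfield images of flat-clamped filters, with the smallest targets exceeding about 50 pixels. Crowded samples will be redeposited more thinly. Lightly blurred images will be thresholded locally in separate passes for large and small particles. Settings will be tuned against several manually outlined fields, with omissions and false detections recorded separately.

Each particle will be identified by library matching of a 20 s spectrum taken near its centre, well within the material. Some will be tested at additional positions. Where particles are too numerous, we will measure a random n of N and multiply confirmed counts and optical areas by N/n before dividing by sediment mass.

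Because evidence on the mapping shortfall is limited and inconsistent, we will also map one field rapidly and report its recovery against the confirmed optical totals.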